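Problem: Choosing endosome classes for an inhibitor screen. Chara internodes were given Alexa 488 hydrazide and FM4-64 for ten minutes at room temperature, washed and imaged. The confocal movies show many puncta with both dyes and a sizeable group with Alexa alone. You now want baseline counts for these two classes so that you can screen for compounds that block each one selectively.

Solution: First confirm that there are two classes. The wall probably delays the dyes unequally, so ordinary vesicles can form with just one. Incubate chilled cells in 2 mM Alexa plus 10 µM FM4-64 for 45 minutes on ice, which halts uptake while both penetrate. Wash cold, warm for 40 minutes, and recount alongside warm-loaded cells chased equally long. If the Alexa-only class nearly vanishes, it is probably a staining or detection effect and a poor screening target. If it remains, extend loading until overlap plateaus and check detection limits before screening.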